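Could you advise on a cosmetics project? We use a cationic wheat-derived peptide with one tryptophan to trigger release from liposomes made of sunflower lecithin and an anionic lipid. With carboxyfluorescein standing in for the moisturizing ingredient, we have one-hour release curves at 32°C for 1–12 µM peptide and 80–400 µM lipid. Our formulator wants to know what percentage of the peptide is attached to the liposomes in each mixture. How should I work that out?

Plan on one more experiment, using liposomes without carboxyfluorescein. Your existing curves can predict doses giving equal release, but the partition coefficient extracted from them is only apparent, however tidy the fit. It could be several times what tryptophan would indicate, inflating your percentages. That expectation rests on little evidence, so let your own formulation decide.

Make a grid across your peptide and lipid ranges and incubate for an hour at 32°C in the release buffer. Stir, excite at 280 nm, scan the full emission, and subtract liposome-only spectra.

Describe a known concentration of peptide alone with a log-normal curve, which should peak around 355 nm. Holding its position and width constant, fit each mixture with this curve plus a second, freely varying one. The second must be blue-shifted, typically to 330–335 nm. Without a shift, this approach cannot work.

Scale the known concentration by the mixture's free-band amplitude relative to the standard's to get free peptide. Percentage attached is 100 × (1 − free/total). Interpolate between neighboring mixtures, because affinity need not change steadily with either ingredient.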